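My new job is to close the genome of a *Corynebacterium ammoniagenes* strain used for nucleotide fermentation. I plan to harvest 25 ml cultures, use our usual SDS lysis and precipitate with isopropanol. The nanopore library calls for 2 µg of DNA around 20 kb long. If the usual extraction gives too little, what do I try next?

Any fallback has to get past a heavily built wall without wrecking what lies behind it. Escalating to brute force generally recovers more DNA in shorter pieces. And if I shortlist enzymes by name alone, I will miss mixtures whose secondary activities could be useful.

In the related *C. glutamicum*, detergents can fail even with prolonged incubation, and physical lysis can give only 2–8 kb. I suspect the same here, so beads might rescue my yield and leave my assembly in pieces.

That relative can give roughly 20 kb DNA with Zymolyase in mixed detergents, despite having no yeast glucan. The preparation includes protease, which might be responsible. With only one isolate behind the method, I need a pilot for my species.

I'll suspend two pellets, each in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. One gets 30 units of Zymolyase 100T. Both spend 30 minutes at 50°C and 3 hours at 37°C before gentle extraction. If the enzyme helps, its tube should thicken and yield more DNA, and I'll adopt it if that DNA runs near 20 kb.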